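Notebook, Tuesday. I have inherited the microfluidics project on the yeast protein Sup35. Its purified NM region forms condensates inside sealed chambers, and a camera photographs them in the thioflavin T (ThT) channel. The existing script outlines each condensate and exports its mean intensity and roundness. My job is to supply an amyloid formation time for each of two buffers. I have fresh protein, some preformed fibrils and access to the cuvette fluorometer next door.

First I must record ThT fluorescence from the whole sample and take my timing from that curve. The script measures only outlined condensates, which can stay round and look just as bright while amyloid develops. Their initial glow probably reflects restricted dye rotation. Scoring that glow would call conversion too early, while waiting for more might never call it. I will not require brightening at all.

I will run each buffer in a stoppered cuvette with 15 µM ThT at constant temperature. Identical gentle stirring should keep material from settling out of the beam. Stirring can alter kinetics, so these times will describe the cuvette conditions. After setting the gain so that preformed fibrils stay on scale, I will read every 15 minutes from mixing, at 440 nm excitation and 485 nm emission.

Each buffer needs its own dye blank subtracted. Ideally, I will also run a variant that condenses but makes no fibrils.

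For traces clearly above control drift, I will compute f(t) = (F(t) − F0)/(Fplateau − F0), with F0 being the fresh-condensate reading. My answer is the time at f = 0.5 across independent preparations, which marks half the signal change and not necessarily half the protein. Two phases get separate half-times, a missing plateau means running longer, and a flat trace means no conversion detected.

Next I need negative-stain electron micrographs of fresh and aged material. I will call conversion when new, unbranched fibrils accompany a sustained rise. Seeding should shorten the half-time, and fibrils should also appear without dye. If they bind ThT poorly, I will switch to timed grids.

The chip can still document morphology. Unchanged brightness is thinly documented, and these condensates might brighten, but I would validate that against bulk kinetics under matched conditions before timing anything with it. My curves cannot locate fibril growth, and claiming cross-β structure would take diffraction or structure determination.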